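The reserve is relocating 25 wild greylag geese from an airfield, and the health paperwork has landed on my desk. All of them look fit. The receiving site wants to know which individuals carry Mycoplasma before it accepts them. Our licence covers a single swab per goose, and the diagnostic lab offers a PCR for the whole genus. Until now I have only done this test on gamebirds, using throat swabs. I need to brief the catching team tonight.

I will tell the team to swab the cloaca, gently turning the tip against the wall 1–2 cm inside the vent. Even healthy wild geese carry their mycoplasmas mainly there and in the reproductive tract, so my gamebird habit would probably put a negative result beside most carriers' ring numbers. I will request an inhibition control with the genus PCR. Support is thin for greylags in particular, so I will ask whether the licence can cover both sites in a few birds, then compare how many each site alone detects.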